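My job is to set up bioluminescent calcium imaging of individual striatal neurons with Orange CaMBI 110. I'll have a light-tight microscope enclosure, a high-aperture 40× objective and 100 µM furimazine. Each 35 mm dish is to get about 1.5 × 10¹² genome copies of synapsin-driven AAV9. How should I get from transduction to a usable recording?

Stray room light is the usual fear with such dim signals, but the enclosure takes care of it.

What catches my attention is that I'll be driving a protein ever higher in a small volume. Molecules that cluster when crowded can give a signal that peaks and then drops. I remember that soap-like compounds do this in dye-displacement binding assays, probably because clusters swallow and dim the dye.

For me, days of expression are the titration. If I overshoot while waiting for brightness, I'll lose cells and understate their responses.

And this sensor can overshoot. Overexpressed, it forms puncta, perhaps through its dimeric fluorescent domains, leaving cells that fluoresce but hardly luminesce and don't respond. The rough guide at this dose is that day 4 works and day 5 is heavily aggregated.

I'll book day 4, with staggered transductions in reserve, and let daily puncta counts from day 3 confirm the choice. Before recording, I want diffuse fluorescence and a sister dish whose light output rises in 30 mM potassium. Extra signal will come from removing the emission filter, binning 2×2 and exposing for 2 seconds. I'll set punctate cells aside before opening any traces, and report their share.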